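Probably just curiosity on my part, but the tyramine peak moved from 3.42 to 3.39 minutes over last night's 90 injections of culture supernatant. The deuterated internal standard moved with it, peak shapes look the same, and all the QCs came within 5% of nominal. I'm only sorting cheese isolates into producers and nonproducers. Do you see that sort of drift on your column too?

I don't run a column myself, but that much drift is entirely normal. It's about two seconds, or under 1%, over 90 injections, and a small change in temperature, mobile phase or column conditioning would account for it. The internal standard tracked it, the peak shapes held and your QCs passed, so go ahead and sort your isolates. Nothing needs changing or rerunning.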